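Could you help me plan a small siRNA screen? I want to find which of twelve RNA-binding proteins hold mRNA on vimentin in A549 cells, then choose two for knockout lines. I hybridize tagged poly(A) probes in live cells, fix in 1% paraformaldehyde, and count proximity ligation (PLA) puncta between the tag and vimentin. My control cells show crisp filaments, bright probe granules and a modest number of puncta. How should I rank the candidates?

Most people would keep this protocol and rank by the fall in puncta. However, your baseline may already be undercounted, which makes partial losses harder to separate from background. For mRNA and vimentin, 1% paraformaldehyde produces less PLA signal than methanol and acetone, even with a cytoskeletal buffer. Crisp filaments appear either way.

First, settle the fixation. Hybridization is over by then, so suit it to vimentin. After 15 minutes of recovery in medium, use cold methanol for 10 minutes and cold acetone for 2 minutes. Expect probe signal to be retained.

Second, test this against your current protocol by PLA, on about 30 cells each, and repeat it, since the gain is not established for every antibody. Under both fixations, untagged probes should be nearly blank, as should cells given 6 mM acrylamide for 4 hours. Adopt the condition with the most specific signal and intact RNA and filaments.

Third, screen under that single condition. Divide puncta by probe volume in each cell, and rank candidates by their reproducible decrease relative to nontargeting siRNA.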